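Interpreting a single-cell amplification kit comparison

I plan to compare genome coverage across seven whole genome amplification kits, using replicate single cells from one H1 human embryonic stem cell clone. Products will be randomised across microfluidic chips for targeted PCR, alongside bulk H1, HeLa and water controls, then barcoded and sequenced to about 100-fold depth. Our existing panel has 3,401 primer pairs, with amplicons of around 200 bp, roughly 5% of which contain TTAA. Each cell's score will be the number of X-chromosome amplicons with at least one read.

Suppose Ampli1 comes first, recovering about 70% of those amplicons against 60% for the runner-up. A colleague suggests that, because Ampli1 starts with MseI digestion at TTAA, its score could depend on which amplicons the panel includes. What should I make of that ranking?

Ampli1 wins on this panel, but you should not read that as the best genome coverage. Your colleague is right, and the bias is large enough to reverse the ranking.

MseI cuts the template before amplification, so a target containing TTAA ends up split between fragments and will generally fail in the subsequent PCR. Losing 5% of targets sounds like a small handicap, but that figure is remarkably low. TTAA occurs about once per 256 bases in random sequence with equal base frequencies, and more often in AT-rich human DNA. Roughly 55 to 75% of arbitrary 200 bp targets should therefore contain it. Your panel is heavily depleted of the targets Ampli1 cannot recover, perhaps because it was originally designed for that kit.

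Ampli1 is recovering about 74% of the targets that escape cutting, assuming the X-linked ones resemble the whole panel. At that rate, it would recover only roughly 20 to 35% of unselected amplicons of this length. A kit that does not use MseI has no comparable reason to fall from 60%. Randomising chips and sequencing deeply cannot correct this, and the undigested bulk controls will not reveal it.

If you are choosing a kit to use with this panel, the ranking is useful as it stands. To compare genome coverage, sequence the amplification products genome-wide at matched depth, which also gives Ampli1 fair credit for sequence retained on either side of its cuts.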